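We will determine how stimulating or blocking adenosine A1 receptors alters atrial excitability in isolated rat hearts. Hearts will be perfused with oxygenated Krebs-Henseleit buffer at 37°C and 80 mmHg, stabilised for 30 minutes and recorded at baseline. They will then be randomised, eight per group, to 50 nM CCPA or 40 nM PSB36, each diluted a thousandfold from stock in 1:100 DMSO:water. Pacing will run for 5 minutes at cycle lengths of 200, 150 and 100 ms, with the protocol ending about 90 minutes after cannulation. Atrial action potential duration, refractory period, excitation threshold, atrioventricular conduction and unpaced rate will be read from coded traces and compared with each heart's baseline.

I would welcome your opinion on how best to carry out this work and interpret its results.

If I imagine this giving a wrong answer despite good baselines and coded traces, I first suspect something that arrives with the drug, namely solvent or elapsed time. The stock contains about 1% DMSO, so the hearts see about 0.001%, far too little to plausibly alter their electrophysiology.

Time is less easily dismissed, because a heart's own baseline cannot reveal drift. Still, a well-perfused rat heart is normally fairly stable between 30 and 90 minutes. I would roughly expect drift of several percent, against substantial effects from 50 nM CCPA. Both randomised groups also share the same schedule, so common drift cannot explain a difference between them or move them in opposite directions. It would matter mainly for a very small PSB36 response, which I would check against time-matched vehicle hearts before claiming it.

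I also wonder whether the drug could spoil a measurement by working well. CCPA may cause atrioventricular block during fast pacing, and averaging only conducted beats would then understate its effect. That is easily handled by reporting block separately and confirming one-to-one atrial capture, and it leaves the atrial comparison intact.

I would go ahead with the design, keeping temperature, electrode position, drug equilibration and pacing order constant, logging coronary flow, and measuring refractoriness at a fixed multiple of the current threshold. I would compare changes from baseline at matched cycle lengths, both within and between groups. I expect CCPA to slow the unpaced rate and atrioventricular conduction and to shorten atrial action potential duration and refractory period, largely through increased inward-rectifier potassium current. PSB36 should produce smaller, opposite changes to the extent that endogenous adenosine is active, so little response would suggest low resting A1 tone. Threshold is less predictable, and I would interpret it separately from shortened refractoriness, which indicates conditions favouring re-entry.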